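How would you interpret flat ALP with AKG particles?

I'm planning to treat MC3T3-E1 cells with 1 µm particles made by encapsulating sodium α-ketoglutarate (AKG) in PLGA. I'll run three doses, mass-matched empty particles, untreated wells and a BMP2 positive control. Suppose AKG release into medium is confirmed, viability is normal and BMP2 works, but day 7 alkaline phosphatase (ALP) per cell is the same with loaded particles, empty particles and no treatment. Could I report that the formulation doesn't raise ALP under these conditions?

Best answer: Yes, provided your replicates are tight enough to exclude an increase you would care about.

There is a similar-looking case in which a disappointing result misleads people about AKG. When AKG is polymerized with a diol, hydrolysis delivers about one diol with each AKG, and the diol chosen can reverse the outcome. In your cell line, 1,10-decanediol particles of this size can lower ALP, while 1,8-octanediol particles raise it. Someone using the decanediol polyester should try octanediol before judging AKG.

Your AKG is a salt trapped inside PLGA, which breaks down to lactic and glycolic acids. There is no diol monomer to swap, and a free-diol control would represent nothing in your wells. Your empty particles are the appropriate carrier control, so the normal analysis applies.

1. Check that the assay could detect a response. A clear rise with BMP2, with readings in the linear range, covers that.
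2. Check cell health and cell number. Normal viability and ALP expressed per cell guard against mistaking a loss of cells for a lack of differentiation.
3. Compare empty particles with untreated wells. If they agree, the carrier has no detectable effect on baseline ALP at that mass.
4. Compare loaded with empty particles at each dose. This is your main comparison. Average technical wells first, treat independent cultures as the replicates, and give each difference with its confidence interval.
5. State how much AKG was released over the week, so readers know what exposure the result covers.

Keep the claim to this formulation, these doses and this time point. ALP is an early marker, so any statement about mineralization would need its own measurement.

If the intervals are wide, add independent cultures. If they sit narrowly around zero, report that your AKG-loaded PLGA particles did not increase day 7 ALP over the range tested.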